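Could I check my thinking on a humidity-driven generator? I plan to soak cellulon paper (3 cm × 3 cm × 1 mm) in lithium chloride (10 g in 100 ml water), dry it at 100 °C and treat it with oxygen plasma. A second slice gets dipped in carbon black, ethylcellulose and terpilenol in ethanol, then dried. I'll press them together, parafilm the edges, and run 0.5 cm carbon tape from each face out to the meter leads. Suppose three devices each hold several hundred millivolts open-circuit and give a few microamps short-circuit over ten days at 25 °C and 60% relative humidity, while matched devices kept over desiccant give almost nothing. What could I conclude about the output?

Lithium chloride does more than capture water: at 60% relative humidity it deliquesces into a corrosive brine. If that reached metal, it could form a galvanic cell that would also stop over desiccant. A continuous 3 µA for ten days is about 2.6 coulombs, equivalent to only a quarter of a milligram of aluminium. Here, however, both faces contact carbon, and the roughly 0.2 ml of brine expected should remain largely within the paper. Corrosion is therefore unlikely, provided the tape has no foil core and the clips stay dry.

Oxygen plasma leaves reactive surface groups, while carbon black can store charge and carry oxidisable residues of binder or solvent. These could contribute an early transient, but plasma modification is shallow and unlikely to supply the roughly 27 micromoles of electrons required. That argument depends on sustained current, since occasional brief short circuits draw very little charge.

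The remaining materials mainly reinforce the intended asymmetry. Ethylcellulose makes the carbon layer less wettable, and parafilm directs water exchange through the faces, favouring unequal water and ion distributions.

The supported conclusion is that the stack produces reproducible, moisture-dependent electrical output for ten days, consistent with asymmetric water uptake and ion transport. The desiccant comparison does not establish the detailed mechanism, because drying also removes ionic conduction. Maximum power is roughly a quarter of open-circuit voltage times short-circuit current, or a few tenths of a microwatt, and continuous recording across a load near 100 kΩ would establish the deliverable energy.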